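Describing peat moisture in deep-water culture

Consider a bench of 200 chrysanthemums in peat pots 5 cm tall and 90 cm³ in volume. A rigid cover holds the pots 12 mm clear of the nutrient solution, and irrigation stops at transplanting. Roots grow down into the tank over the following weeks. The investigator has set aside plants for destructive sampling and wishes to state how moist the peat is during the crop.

Although the peat never touches the liquid, it need not stay dry. Narrow channels between clinging roots draw solution upward, and three roots can be enough to sustain more than 70% water by volume. A pot may fall below 30% before its roots cross, then approach saturation if they form a bundle.

Examine the roots where they hang, as lifting can draw them together. Distinguish pots with no roots in solution, those with separate roots, and those with an unbroken wet bundle. Sample each class shortly after transplanting and after establishment, oven-dry the peat, and apply this formula:

Water content (%) = 100 × grams lost / pot volume in cm³.

Give the frequency and moisture of every class, along with the gap, the pot height and whether roots formed a capillary connection. One overall mean would obscure both dry and waterlogged pots.

These percentages are only rough guides from sparse evidence, and some pots may never become wet. The mechanism can be tested by separating several bundles and checking whether those pots become drier than intact ones.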